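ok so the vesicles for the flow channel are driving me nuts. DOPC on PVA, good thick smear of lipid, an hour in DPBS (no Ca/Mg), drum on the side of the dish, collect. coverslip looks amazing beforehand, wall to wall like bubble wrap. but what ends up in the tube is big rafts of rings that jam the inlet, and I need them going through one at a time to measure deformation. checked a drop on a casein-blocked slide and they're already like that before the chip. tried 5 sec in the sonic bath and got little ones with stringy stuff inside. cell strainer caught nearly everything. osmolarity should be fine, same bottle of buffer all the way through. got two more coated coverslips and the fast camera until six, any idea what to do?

Most likely it's the thick smear plus the drumming. In DPBS that bubble wrap is crowded domes still attached to the film, and drumming knocks them off in sheets.

If your coverslips have only PVA so far, spread about 5 µl of 1 mg/ml over a 22 mm circle on one, so the vesicles grow apart. Vacuum-dry and swell in DPBS as usual. Don't drum. Gently pipette 200 µl up and down just above the surface, then collect with a cut tip. Expect fewer vesicles but more singles.

If they already carry lipid, swell one now in sucrose matched to your DPBS (about 280 mM) for 30 to 45 minutes and harvest the same way. Dilute five to tenfold in matched glucose, give big rafts a few minutes to sink, and load from above them. If you need DPBS outside, add it just before running. Sugar changes the viscosities, so allow for that in your analysis.

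Meanwhile, dilute some of your current batch tenfold in matched glucose. If the rafts loosen, you may have usable singles already. If not, they're probably sharing membrane, so abandon that tube. Skip the sonic bath, which just shreds them.

Save the last coverslip until you've seen the first, and give it one slow rinse if too little came off. If rafts persist, use less lipid still or, if your measurement allows, include 1 to 2 mol% PEG2000 lipid to keep them apart in DPBS.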